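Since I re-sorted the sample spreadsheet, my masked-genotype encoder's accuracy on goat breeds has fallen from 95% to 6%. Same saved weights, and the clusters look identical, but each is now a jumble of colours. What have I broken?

You've almost certainly broken the link between the breed labels and the genotypes, and the model is fine. The labels are probably being attached by row position, so the genotypes are still in their old order while the breeds follow the new one. That gives identical clusters, jumbled colours and accuracy around chance.

The fix is to match by sample ID. Take the IDs in the order the encoder receives them (from the .fam file if you use PLINK) and look up each animal's breed. In pandas, that's `labels = sheet.set_index("sample_id").loc[genotype_ids, "breed"]`. Check that every ID appears exactly once, then rerun the evaluation, refitting any kNN or other classifier that was fitted to the shuffled labels. You should be back at 95% without retraining the encoder.

If it's still jumbled, you may have sorted only some columns, separating IDs from breeds within the spreadsheet itself. Check a few goats whose breeds you know. If they're wrong, sorting again won't repair it, so restore the sheet from version history or rebuild it from the original sample records.

Keep the ID lookup in the script so that future sorting is harmless, and redo anything else that has read the sheet since the sort, such as per-breed allele frequencies, where the same mistake would be harder to spot.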